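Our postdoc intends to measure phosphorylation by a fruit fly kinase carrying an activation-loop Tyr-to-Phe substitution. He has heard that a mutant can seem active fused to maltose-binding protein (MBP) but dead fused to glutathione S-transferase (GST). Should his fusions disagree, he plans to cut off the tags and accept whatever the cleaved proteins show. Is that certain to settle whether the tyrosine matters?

No. Cleavage is worth trying, but folding differences can survive it, and the tag may not be the cause. A faulty preparation could produce a disagreement, as could a weak enzyme assayed under different conditions. The effect is known in vitro for Arabidopsis SnRK2.6 Y182F, whose wild type works as either fusion. For a fly kinase, it is something to check.

He should first establish whether any disagreement repeats. That means short time courses of sequence-verified mutant, wild type and kinase-dead protein with both tags, equimolar and on one gel, followed by fresh preparations. For each tag, he should subtract the kinase-dead rate from both other linear rates and take the mutant-to-wild-type ratio, separately for autophosphorylation and substrate. A persistent difference is construct-dependent, and that is the point at which to try cleavage.

Native-promoter expression in null flies, beside wild type at comparable protein levels, is a workable test of function, although failure would not separate a catalytic defect from a regulatory one. He should regard a mutant with conflicting results as impaired and withhold "dispensable" until it rescues.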